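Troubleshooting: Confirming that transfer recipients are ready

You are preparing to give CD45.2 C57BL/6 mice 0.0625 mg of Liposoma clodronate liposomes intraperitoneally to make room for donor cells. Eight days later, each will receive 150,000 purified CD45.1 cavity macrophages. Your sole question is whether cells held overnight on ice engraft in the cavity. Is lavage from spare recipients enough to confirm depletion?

Yes. This dose also strips the liver of most Kupffer cells, which matters when a physiological outcome is being attributed to the loss of cavity macrophages. Here the injection only makes space, and the outcome is the presence of marked donor cells in that space. Your conclusion does not require other organs to be spared.

Give the dose in 250 µl PBS. At 24 hours, lavage the spare mice and confirm that F4/80-high macrophages are gone, using PBS-injected animals for comparison. Then transfer on day eight and count CD45.1 macrophages in lavage as planned.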